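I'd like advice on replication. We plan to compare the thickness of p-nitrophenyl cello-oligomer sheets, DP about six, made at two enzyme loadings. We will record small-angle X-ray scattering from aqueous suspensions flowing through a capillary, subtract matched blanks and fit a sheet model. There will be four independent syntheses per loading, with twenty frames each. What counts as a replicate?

Beam damage is the usual worry, but your flow keeps replacing the exposed material.

Because you are sizing delicate assemblies, I would also ask whether mounting changes what gets measured. In liquid AFM, these particles appear as rigid sheets on mica but as soft, round features on graphite, possibly because each surface rearranges them or captures a different fraction. Either explanation requires that the measured particles be attached to a support. Yours are measured while suspended, so there is no deposition step to bias them.

Go ahead with the ordinary analysis. Check that the frames agree, average them, subtract the blank and fit one thickness per synthesis, using the same model and fitting range throughout. That gives four replicates per loading. Report the difference between the means with its confidence interval.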